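Sonication breaks bacteria open to provide an extract that makes proteins in a tube. At about twice the best energy, the extract loses activity, possibly because interfering material is released. A warm incubation and another spin help restore it. The general point is that a necessary step can be overdone.

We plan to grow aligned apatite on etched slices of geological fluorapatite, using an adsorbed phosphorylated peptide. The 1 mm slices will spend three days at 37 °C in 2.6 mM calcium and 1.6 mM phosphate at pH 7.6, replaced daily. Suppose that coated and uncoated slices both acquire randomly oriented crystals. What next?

Only one, intense setting has been chosen, and intensity can bring side processes that spoil the product.

| Extract | Mineral |
|---|---|
| High sonication energy | Strong supersaturation |
| Possible interfering debris | Suspected spontaneous precipitate |
| Active extract | Aligned growth |

On enamel, such buffer can produce disorder despite a capable template, probably through spontaneous precipitation. Suspect the same here, since otherwise a useful peptide may be abandoned. The match stops at the rescue: don't assume that a later clean-up will align the crystals.

Instead, start fresh slices in a slower-depositing medium such as artificial saliva. Include uncoated and unmodified-peptide controls, renew the medium daily, and examine cross-sections at three and six days. If the buffer was responsible, ordered growth should emerge on coated slices. If only they carry a thin ordered layer, incubate longer before deciding.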